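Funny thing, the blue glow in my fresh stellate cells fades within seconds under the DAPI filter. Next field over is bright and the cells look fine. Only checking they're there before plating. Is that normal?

Yes, that's normal. The blue glow is vitamin A stored in the lipid droplets, and it bleaches within seconds under UV. Rapid fading is a classic sign of stellate cells, and the next field is bright because it hasn't been exposed yet.

Go ahead and plate them. Just keep the UV look brief, or use a spare drop, since prolonged exposure can harm the cells. If you want a picture, focus in phase contrast, move to a fresh field and capture it as soon as you open the shutter.

Expect the glow to weaken over the next week or so on plastic too, as the cells activate and lose their vitamin A.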